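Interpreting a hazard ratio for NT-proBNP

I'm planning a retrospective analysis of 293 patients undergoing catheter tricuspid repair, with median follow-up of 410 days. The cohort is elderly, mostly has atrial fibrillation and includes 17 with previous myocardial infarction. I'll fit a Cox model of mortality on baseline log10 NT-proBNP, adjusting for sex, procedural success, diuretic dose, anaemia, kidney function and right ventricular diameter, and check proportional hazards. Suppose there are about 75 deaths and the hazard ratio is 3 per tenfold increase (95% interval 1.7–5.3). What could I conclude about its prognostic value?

Previous myocardial infarction is absent from your model, and it can raise both NT-proBNP and mortality. Could it account for the association? Only 17 of 293 patients, about 6%, have that history, which limits its influence. As a rough illustration, suppose infarction doubled both NT-proBNP and the hazard of death, and log10 NT-proBNP had a standard deviation near 0.45. Adjusting for it would move a hazard ratio of 3 to about 2.8. Those few patients would need implausibly extreme values and mortality to explain the result. A prognostic marker also need not cause death, and reflecting earlier cardiac damage is part of how it can be useful.

You could therefore conclude that higher baseline NT-proBNP predicts higher mortality after catheter tricuspid repair, independently of the six covariates you included. About 75 deaths for seven predictors is reasonable support for that estimate, provided the proportional hazards check is satisfactory.

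With those covariates equal, a patient at 10,000 pg/mL has an estimated three times the hazard of death of one at 1,000 pg/mL, and the data are compatible with 1.7 to 5.3 times. Clinicians may find it easier to read per doubling, which gives a hazard ratio of about 1.39 (95% interval 1.17–1.65). Report it as a substantial, independent prognostic association in this elderly population over a median follow-up of about 13 months.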